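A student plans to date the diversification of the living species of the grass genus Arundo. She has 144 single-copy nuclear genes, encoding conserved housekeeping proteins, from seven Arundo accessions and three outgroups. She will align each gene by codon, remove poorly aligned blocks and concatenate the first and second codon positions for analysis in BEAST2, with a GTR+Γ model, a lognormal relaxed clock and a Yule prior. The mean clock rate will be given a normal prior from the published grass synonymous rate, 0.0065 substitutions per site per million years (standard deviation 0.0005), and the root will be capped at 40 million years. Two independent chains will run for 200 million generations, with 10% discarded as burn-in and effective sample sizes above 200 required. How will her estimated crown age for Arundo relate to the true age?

Let's write down what the clock does: age equals distance along a lineage divided by rate. The sequences supply the distance and the prior supplies the rate, so we need both to describe the same kind of site.

Here the rate describes synonymous changes, which largely escape selection. But she has kept first and second codon positions. Every second-position change and most first-position changes alter the amino acid, and in conserved housekeeping proteins most of those are removed by selection. We might expect these sites to evolve at roughly a tenth to a fifth of the synonymous rate, and trimming variable blocks could slow them further.

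Suppose the true crown age is 8 million years and her sites evolve at 0.001 substitutions per site per million years. We would measure a depth of 0.008, divide by 0.0065 and get about 1.2 million years. The error would cancel in a ratio of two node ages, but it remains in an absolute age.

Can anything in the model rescue us? Gamma variation and the relaxed clock distribute rates around the mean without correcting it. The root cap is only a maximum, so an overly young tree satisfies it easily. Both chains can converge beautifully on the wrong timescale.

We should also ask whether Arundo shares the general grass rate, and whether gene divergence predates speciation. These could plausibly shift the date by tens of percent, perhaps twofold, but are unlikely to offset the site mismatch.

Her crown age will therefore be much too young, by roughly five- to tenfold, with a misleadingly narrow interval. She should apply the published rate to synonymous distances or, approximately, to fourfold-degenerate sites. Alternatively, she can keep her present alignment and estimate its own rate under a broad prior, using a fossil or secondary calibration that constrains age from below too.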